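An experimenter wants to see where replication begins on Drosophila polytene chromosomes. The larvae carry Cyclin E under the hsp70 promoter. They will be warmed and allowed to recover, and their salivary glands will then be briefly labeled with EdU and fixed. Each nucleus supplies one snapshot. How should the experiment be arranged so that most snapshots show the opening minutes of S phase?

A nucleus's pattern reflects how long it has been replicating:

time in S phase = time of labeling − time of entry.

A gland is labeled all at once, so any spread in entry becomes a spread in stage. Waiting raises the labeled fraction but cannot narrow that spread. Entry itself must therefore be made uniform.

Entry depends on the heat pulse, which induces Cyclin E but also represses general transcription. The conventional 37 °C makes entry late and scattered, probably because cells escape this repression at different times. Full labeling takes two to three hours, when the leaders are well past initiation. At 35 °C, transcription resumes by the end of the pulse, and entry falls roughly 70 to 90 minutes afterward. At 90 minutes, induced nuclei are thus about 0 to 20 minutes into S phase.

This reasoning assumes that label comes from induced replication, so natural endocycles should be largely over. The steps follow.

1. Select third instars close to pupation.
2. Hold them at **35 °C for 30 minutes** in a moist, ventilated tube, confined below the bath's waterline.
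3. Return them to room temperature.
4. Dissect 70 minutes later for the first entrants, or 90 minutes later for nearly all.
5. Label for 7–10 minutes in PBS with 4 µM EdU, and fix at once.
6. Calibrate at ten-minute intervals from 60 to 100 minutes against unheated larvae of equal stage. Adopt the first time when nearly all nuclei show early patterns: faint overall signal, a few dozen bright sites in open regions, and unlabeled compact bands.

The temperature preference rests on qualitative evidence, and its mechanism is untested. The times apply to SuUR mutants reared at 18 °C, which is why calibration matters. Check your loci against natural early patterns, and stop by three hours, after which induced replication appears to stall.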